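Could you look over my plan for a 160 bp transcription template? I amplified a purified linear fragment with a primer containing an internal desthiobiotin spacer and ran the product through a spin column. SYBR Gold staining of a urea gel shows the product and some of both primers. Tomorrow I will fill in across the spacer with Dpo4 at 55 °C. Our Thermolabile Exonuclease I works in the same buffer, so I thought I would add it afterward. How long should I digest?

Four minutes will do, but column-purify first, immediately after the fill-in. At 37 °C your leftover primers can pair through short matches, and Dpo4 can extend them into double-stranded dimers that Exonuclease I cannot remove. Digestion may lose that race. The column takes away the polymerase and dNTPs, whereas brief heating leaves Dpo4 active.

Adjust the eluate to 1X ThermoPol, then digest at 37 °C with 0.5 µl of exonuclease per 100 µl. Reserve direct addition for batches whose PCR leaves no detectable primer.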